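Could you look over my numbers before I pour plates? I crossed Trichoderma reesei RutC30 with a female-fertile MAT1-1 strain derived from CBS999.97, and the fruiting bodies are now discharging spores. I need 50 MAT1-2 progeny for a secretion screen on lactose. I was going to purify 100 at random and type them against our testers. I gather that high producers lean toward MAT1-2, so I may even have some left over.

Plan on only about a quarter being MAT1-2, so your 100 would supply roughly 25. RutC30 is mutagenized and rearranged, which may kill some spores, and random picking cannot restore those. The lean among high producers is enrichment over that low baseline. Budget 50/0.25 = 200 viable isolates on average, or about 245 for 95% assurance, and pick extra to cover purification losses. The evidence for this fraction is limited, so type your first 100 without regard to secretion, recalculate from their MAT1-2 frequency, and keep spare ascospores frozen.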